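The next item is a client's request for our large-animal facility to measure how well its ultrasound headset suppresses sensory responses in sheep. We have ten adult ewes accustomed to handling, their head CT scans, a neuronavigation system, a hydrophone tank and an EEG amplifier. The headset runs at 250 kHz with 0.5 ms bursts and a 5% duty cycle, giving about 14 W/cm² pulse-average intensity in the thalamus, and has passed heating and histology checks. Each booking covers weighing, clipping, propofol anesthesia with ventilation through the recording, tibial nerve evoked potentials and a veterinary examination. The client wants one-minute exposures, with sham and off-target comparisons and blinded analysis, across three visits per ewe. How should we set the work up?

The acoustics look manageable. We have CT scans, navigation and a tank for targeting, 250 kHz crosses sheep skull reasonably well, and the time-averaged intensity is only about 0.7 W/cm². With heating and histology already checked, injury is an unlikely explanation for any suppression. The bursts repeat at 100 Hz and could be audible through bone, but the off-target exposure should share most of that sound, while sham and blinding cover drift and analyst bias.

What state will the ewes be in while the headset is running? An awake animal might hear or feel the bursts and move, spoiling both the aim and the recording. Our booking keeps them anesthetized and ventilated throughout, so that gives us no reason to lower the intensity. Propofol affects evoked responses, but it is present in every condition, and comparing each exposure with its own baseline allows for a steady background. The result will describe suppression under propofol, and we can report it that way.

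We should go ahead at the specified 14 W/cm². Each ewe will receive one-minute target, off-target and sham exposures on separate visits in randomized order, with the same steady anesthetic regimen each time. We will confirm output in the tank and use her CT to aim at the thalamus and choose a control path clear of the sensory pathway. Tibial responses will be recorded before, during and after exposure, then analyzed blind with the ewe as the unit.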